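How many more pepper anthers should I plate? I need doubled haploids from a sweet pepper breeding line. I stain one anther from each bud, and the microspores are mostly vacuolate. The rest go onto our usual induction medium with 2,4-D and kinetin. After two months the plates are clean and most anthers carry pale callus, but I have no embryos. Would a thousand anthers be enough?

**Best answer:** Try another medium before plating more. Your staging is right, and induction medium can decide between callus and embryos, so a bigger batch will probably just give more callus. Some eggplant genotypes that behave this way give direct embryos within a month on auxin-free medium containing half-strength MS with vitamins, 1.5% sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. That evidence is narrow and may not transfer to pepper. Plate three replicates of 15 anthers on each medium, score embryos and callus separately, and scale up whichever gives embryos.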